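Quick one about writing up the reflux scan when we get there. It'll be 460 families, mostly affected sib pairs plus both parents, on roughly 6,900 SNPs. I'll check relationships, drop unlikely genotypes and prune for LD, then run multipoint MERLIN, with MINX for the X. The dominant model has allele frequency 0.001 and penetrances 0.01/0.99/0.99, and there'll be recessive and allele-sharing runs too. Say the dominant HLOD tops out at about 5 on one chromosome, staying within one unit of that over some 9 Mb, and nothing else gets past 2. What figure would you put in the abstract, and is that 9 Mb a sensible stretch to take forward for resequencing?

If we imagine the resequencing coming back empty despite clean checks, I'd look first at the assumed model, which genotype cleaning cannot test. Your allele frequency of 0.001 is a guess, and those penetrances are surely too simple for reflux. But a wrong trait model generally costs power rather than manufacturing linkage. With parents typed and LD pruned, inheritance is largely observed, so the peak must rest on real excess sharing in your sample. Changing the frequency could alter its height and the estimated linked proportion, but is unlikely to move it to another region. A rerun at 0.01 is a cheap sensitivity check.

Next I'd ask whether choosing the best of three analyses produced a false peak. That costs at most roughly 0.5 LOD units, since the analyses are correlated. You would still have about 4.5, comfortably above the usual genome-wide thresholds of about 3.3 to 3.6, even allowing a little for fitting heterogeneity.

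The more plausible failure is that the linkage is real but the variant lies just outside your boundaries. When only some families are linked, chance sharing in the others can shift the summit, so a one-unit drop is an approximate support interval without guaranteed 95% coverage. That argues for some margin around the region, but doesn't undermine choosing it.

I'd put the observed figure in the abstract: "Significant linkage was found at [region] (maximum multipoint HLOD about 5, dominant model), with a one-unit support interval of about 9 Mb." Give the exact score, say that three analyses were run, and don't present the fitted linked proportion as the share of reflux explained. Yes, the 9 Mb is a sensible first target. Include regulatory sequence, prioritise the families contributing most to the peak, and extend to the 1.5- or 2-unit boundaries if the budget allows.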